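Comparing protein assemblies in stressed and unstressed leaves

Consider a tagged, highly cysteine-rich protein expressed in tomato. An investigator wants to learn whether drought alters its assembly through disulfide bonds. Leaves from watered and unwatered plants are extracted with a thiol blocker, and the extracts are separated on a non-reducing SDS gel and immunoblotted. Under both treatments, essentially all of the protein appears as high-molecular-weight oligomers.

Such lanes can conceal unequal crosslinking, since a single disulfide suffices to retain a subunit. Total reduction conceals it too, whereas partial reduction should detach sparsely bonded subunits first. Treat both extracts with a trial series of 0, 1, 4, 10 and 30% β-mercaptoethanol under identical protein concentration, time and heat. Conventional "fully reducing" doses may be incomplete for these proteins. Compare oligomer/(monomer + dimer + oligomer) where the watered sample displays both monomer and oligomer, and verify with independent extracts. The result describes reductant resistance, which reflects crosslinking only indirectly.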